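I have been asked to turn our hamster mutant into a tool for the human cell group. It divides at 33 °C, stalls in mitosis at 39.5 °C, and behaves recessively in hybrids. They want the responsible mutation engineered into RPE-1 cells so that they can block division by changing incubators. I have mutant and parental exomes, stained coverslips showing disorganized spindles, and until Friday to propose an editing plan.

I should identify the gene by complementation, with null alleles among the candidates, before ordering any editing reagents. Copying the most destabilizing substitution in an essential gene would assume that heat damages the mutant protein. The line could instead lack a protein that only warm cells need, and we would spend months installing a passenger.

I will take homozygous or hemizygous changes absent from the parent, including stops, frameshifts and canonical splice variants, and rank them by relevance to the spindle and related processes. Being dispensable at 37 °C will cost a gene nothing. Good matches go into the first rescue panel whether they carry a truncation or a conserved substitution.

Once wild-type cDNA rescues and mutant cDNA fails, I will blot for the protein at 33 °C and attempt a parental knockout at that temperature. If the knockout is heat-sensitive and re-expression corrects it, the human edit should be a knockout too. The requirement may differ between cell types, so the proposal needs an RPE-1 pilot at 33, 37 and 39.5 °C.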